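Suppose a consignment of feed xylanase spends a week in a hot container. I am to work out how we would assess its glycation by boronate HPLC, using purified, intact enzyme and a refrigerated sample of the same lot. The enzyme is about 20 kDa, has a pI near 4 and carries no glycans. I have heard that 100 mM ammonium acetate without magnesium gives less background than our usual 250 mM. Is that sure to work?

Yes, it works for at least one protein fitting this description. Unstressed material binds heavily at 250 mM but only by a few percent at 100 mM, while stressed material stays well above it and little glycated protein escapes. For our enzyme, I need to confirm that by running shipped and refrigerated samples twice at each strength, at pH 8.6 without MgCl2, eluting with 400 mM sorbitol. A deliberately heat-stressed, partly glycated aliquot will go alongside. If the pattern holds, I will estimate the shipment's glycation at 100 mM against the refrigerated sample.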